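Guide RNAs direct inactive Cas13 to transcripts so that these can be watched in living embryos. A dye on the guide's protein-binding end can abolish that labelling, probably by interfering with folding or recognition. Injecting more embryos would only repeat the failure. Whenever a label alters its carrier, every replicate inherits the same bias.

Consider a worked case.

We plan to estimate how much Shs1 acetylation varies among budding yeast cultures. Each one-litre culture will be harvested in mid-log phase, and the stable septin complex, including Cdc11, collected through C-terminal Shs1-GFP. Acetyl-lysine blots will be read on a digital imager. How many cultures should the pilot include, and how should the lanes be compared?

Before counting cultures, notice that Shs1, like the guide, carries an attachment while its natural behaviour is being judged. Here the effect is known, although its mechanism is not: C-terminal GFP leaves much less acetyl-lysine signal per unit protein. The pilot would understate acetylation, and scatter near background might be mistaken for biological variation.

Replication becomes useful once the tag is off the target. Substituting a small epitope is no guarantee, because triple HA seems to suppress the signal as well. Purify native Shs1 through Cdc11-GFP, and resolve it from Cdc3 on a 7.5% gel. Begin with at least three independent cultures, divide each Shs1 blot signal by the amount of Shs1 in that eluate, and use the spread of these ratios to decide how many more are needed.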